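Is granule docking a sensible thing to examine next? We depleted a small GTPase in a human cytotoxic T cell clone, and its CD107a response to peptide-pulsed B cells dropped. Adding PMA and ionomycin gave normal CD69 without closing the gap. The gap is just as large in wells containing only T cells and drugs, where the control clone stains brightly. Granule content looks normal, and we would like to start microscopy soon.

Degranulation in a drug-treated coculture has two components: what the drugs elicit alone, and an extra portion that needs integrin contact even when TCR signalling is bypassed. When only the extra portion disappears, failed adhesion or pulling can masquerade as defective exocytosis, despite normal CD69.

Your whole deficit is already present without B cells, against a clearly responding control, so target contact is not its cause. Go ahead with docking, alongside transport and fusion. The balance between these components differs among labs, so verify it by keeping those wells in your repeats.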